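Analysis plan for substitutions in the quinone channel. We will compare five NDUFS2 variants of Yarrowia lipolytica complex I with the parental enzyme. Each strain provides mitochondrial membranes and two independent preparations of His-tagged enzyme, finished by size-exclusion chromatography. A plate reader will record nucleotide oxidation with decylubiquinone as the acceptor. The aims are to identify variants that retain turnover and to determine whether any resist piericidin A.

All primary rates will be measured with 200 µM deamino-NADH, including those for purified enzyme. NADH also feeds the alternative dehydrogenase NDH2, which co-purifies unpredictably and makes inactive variants appear active and resistant. Each sample will be assayed with and without 1 µM piericidin A, and inhibited parental samples will define background. We will not subtract each variant's inhibited rate, since this could erase true resistance. Inhibited rates clearly above background will prompt titration. Complex I content will be reported separately, and only rates exceeding background will be normalized to it.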